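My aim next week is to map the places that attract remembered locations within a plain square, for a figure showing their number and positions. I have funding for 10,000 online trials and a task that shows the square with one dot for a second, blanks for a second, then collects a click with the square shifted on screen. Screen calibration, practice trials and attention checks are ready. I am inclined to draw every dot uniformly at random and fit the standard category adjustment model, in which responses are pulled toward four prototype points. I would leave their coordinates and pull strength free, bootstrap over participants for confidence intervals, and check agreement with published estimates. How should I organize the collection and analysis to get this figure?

A model with four prototypes will return four locations whether memory has four attractors, eight or a continuous ridge. Freeing the coordinates does not free the count. Two neighboring attractors could be merged into a point where neither lies, and bootstrapping would put a tight interval around that point. Agreement with estimates from the same model would not expose the error.

Dropping the model while keeping uniform sampling leaves a resolution problem. Dividing 10,000 trials over a 20 by 20 grid gives 25 responses per cell, so each local mean has an error of one fifth of the response scatter. Strong pulls would show, but weak ones separating nearby attractors could be lost.

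A remembered position need not stop after one displacement, though. If one person's click becomes another person's dot, the pull acts again, and points gradually collect in the attracting regions. With a pull of 15 percent per step, ten steps leave only about 20 percent of the starting distance. Noise also accumulates, but levels off at roughly twice the single-trial scatter. The resulting density can show peaks without their number being specified, although very close ones may still merge.

Motor habits and lapses could also travel along such chains. Shifting the square already separates its coordinates from habitual screen positions, and the attention checks should limit stray clicks, so neither needs further machinery. Incomplete convergence matters more, because slowly moving points could resemble extra clusters.

The best use of the budget is serial reproduction, with about 500 chains of 20 steps, each starting uniformly at random and passing responses between different participants in square-relative coordinates. Plot a kernel density of the late steps, choosing smoothing by cross-validation over whole chains. Check that the last several steps have stopped changing systematically, and report only peaks that persist when whole chains are resampled. Four may prove correct, but this design is considerably more likely to reveal it if the count differs.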